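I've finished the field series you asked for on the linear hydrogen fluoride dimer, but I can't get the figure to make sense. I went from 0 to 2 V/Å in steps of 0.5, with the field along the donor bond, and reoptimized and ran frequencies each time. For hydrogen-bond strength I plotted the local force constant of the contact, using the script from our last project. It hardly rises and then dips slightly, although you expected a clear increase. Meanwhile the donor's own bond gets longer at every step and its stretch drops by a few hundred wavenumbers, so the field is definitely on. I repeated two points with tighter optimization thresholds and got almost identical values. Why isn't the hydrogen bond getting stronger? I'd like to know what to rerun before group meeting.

My best bet is that the hydrogen bond is strengthening and the force constant isn't showing it, because it measures the well's curvature rather than its depth. Plot binding energy instead. Before rerunning anything, check the contact distance against field. In this dimer it can plateau while binding grows, but if it shortens substantially, suspect the analysis too.

Keep your five dimer geometries, and optimize the monomer and run its frequency at each field with its dipole aligned. Turn off automatic reorientation so the field stays on the intended axis. Binding energy is twice the monomer energy minus the dimer energy at the same field, with a counterpoise correction. Zero-field monomers would count their own stabilization as bonding.

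Expect little change at 0.5 V/Å, even with a red shift, and clear strengthening above that. Trust the energy where they disagree. The field also softens isolated hydrogen fluoride, so subtract the monomer's red shift.

The dip itself could be real. A local force constant measures stiffness with everything else relaxed, so a softer, more strongly coupled donor bond can lower it even as binding increases.

The old script also may not suit this system. Check its atom indices, that it allows seven vibrations for a linear dimer, and how it treats imaginary modes. The linear structure is a saddle point at zero field, and rotations become hindered in a field, so discarding modes by their order can remove the wrong ones. To test it, fix the contact at 0.02 and 0.04 Å either side of equilibrium at 0, 1 and 2 V/Å, relax the other bond lengths, and fit the energies to a parabola. If those curvatures disagree with the script, use the scans and fix the script later. If they agree, your curve is right for that method.

If the energies also turn over, or only the last point looks odd, compare aug-cc-pVDZ and aug-cc-pVTZ there. Small basis sets underestimate polarization, while very diffuse ones can let electrons leak away at 2 V/Å. You've already ruled out loose optimization.

For group meeting, lead with binding energy, supported by the red shift and donor bond length, and bring contact distance alongside your current plot. If time is short, run the energies first.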